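A protease gel assay is meant to reveal whether a protein has been cut. When the enzyme SPRTN trims only the tip of histone H1, however, the shortened protein can run with the intact one, and a real activator of cutting looks ineffective.

Blots of the cell-death protein gasdermin D can show two fragments of nearly equal size, only one matching the pore-forming form. Measuring them together exaggerates activation. Both assays let one band stand for two molecules.

Now take a capillary assay.

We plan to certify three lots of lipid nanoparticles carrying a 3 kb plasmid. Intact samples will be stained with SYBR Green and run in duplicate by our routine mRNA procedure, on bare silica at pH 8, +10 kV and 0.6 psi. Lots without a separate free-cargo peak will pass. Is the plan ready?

Here too, one position is assumed to hold one species, so anything travelling alongside goes uncounted. Free plasmid resembles the trimmed histone, concealed in the parent signal. As with gasdermin, the expected form is overestimated, and poorly encapsulated lots could pass.

The plan needs changing. These settings resolve free mRNA, but free plasmid migrates with the stained particles. Suppress electroosmotic flow with a one-minute dynamic neutral coating rinse and run at −10 kV, keeping 0.6 psi forward. Free DNA then arrives well before the particles. Verify that peak with added plasmid, and judge each lot against matrix-matched standards.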